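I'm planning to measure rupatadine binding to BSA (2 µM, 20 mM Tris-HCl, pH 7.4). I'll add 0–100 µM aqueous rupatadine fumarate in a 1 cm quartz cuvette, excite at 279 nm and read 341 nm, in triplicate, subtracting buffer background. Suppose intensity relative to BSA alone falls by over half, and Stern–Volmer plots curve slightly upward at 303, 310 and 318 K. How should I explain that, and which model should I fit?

Stern–Volmer analysis assumes that the added compound leaves the light reaching and leaving the fluorophore unchanged. That holds for nearly transparent quenchers, but rupatadine has pyridine rings and a conjugated aromatic system that absorb at 279 nm, and it is being added in up to fiftyfold excess.

A rough absorptivity of 5,000–10,000 per molar per centimetre gives an absorbance of 0.5–1 at 100 µM. With emission collected from the cuvette centre, the signal falls to about 30–55% without any binding. This inner filter effect is as large as the proposed quenching. Because it grows exponentially with concentration, it also produces upward curvature at all three temperatures. Subtracting buffer background does not remove it.

The likeliest explanation is therefore that much of the decrease, and probably the curvature, comes from absorption of the excitation light. Binding may contribute, but no combined static–dynamic or sphere-of-action model should be fitted to these raw data. Measure absorbance at both wavelengths for every mixture and multiply each intensity by 10^((A279 + A341)/2), preferably using a shorter path or 295 nm excitation to keep the correction small. Titrating N-acetyltryptophanamide provides a check. If quenching survives correction, fit a linear Stern–Volmer relation first, and use a single-site isotherm if saturation or lifetime measurements support binding.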